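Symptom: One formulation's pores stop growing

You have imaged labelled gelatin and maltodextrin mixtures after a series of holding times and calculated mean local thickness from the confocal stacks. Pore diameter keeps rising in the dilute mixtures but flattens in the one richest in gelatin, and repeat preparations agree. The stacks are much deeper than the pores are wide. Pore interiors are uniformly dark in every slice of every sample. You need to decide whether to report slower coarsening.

Dismissing this plateau as an artefact would throw away a real finding. False plateaus arise when fluorescent matrix droplets lodge inside pores and the software measures to them instead of to the walls. Those droplets show as bright spots, whereas your pores are dark throughout, so the values already describe wall spacing.

**Action:** Keep the existing masks and results, without filling or manual remeasurement. Present the values as volume-weighted mean diameters, show the spread between preparations, and report that the gelatin-rich mixture coarsens more slowly over the times examined.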